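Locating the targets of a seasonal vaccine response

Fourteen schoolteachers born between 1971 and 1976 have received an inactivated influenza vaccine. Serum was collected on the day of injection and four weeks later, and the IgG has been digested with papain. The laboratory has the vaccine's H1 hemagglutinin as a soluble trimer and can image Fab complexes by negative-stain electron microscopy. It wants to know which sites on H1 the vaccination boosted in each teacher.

Map both bleeds against the vaccine H1 and against older H1s these donors probably met, such as strains from 1978 and 1999.

The vaccine protein alone may undercount. Memory B cells bind through many receptors at once, so a weakly recognized vaccine can recall them. A Fab has only one binding site and may fall off during purification, although it holds firmly to a strain resembling the one that primed it.

Prepare each pairing separately, since strains look alike in stain. Incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature. Purify by size exclusion, stain promptly at about 20 µg/mL with equal delays, and classify 100,000–400,000 particles.

Compare the bleeds within each antigen, then combine all sites that appeared or increased. The baseline on each older strain distinguishes boosting from existing immunity.

Evidence for such misses is thin, and their frequency within a subtype is unknown. Check sites found only on older strains by competition assays on paired sera, and call missing sites undetected.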